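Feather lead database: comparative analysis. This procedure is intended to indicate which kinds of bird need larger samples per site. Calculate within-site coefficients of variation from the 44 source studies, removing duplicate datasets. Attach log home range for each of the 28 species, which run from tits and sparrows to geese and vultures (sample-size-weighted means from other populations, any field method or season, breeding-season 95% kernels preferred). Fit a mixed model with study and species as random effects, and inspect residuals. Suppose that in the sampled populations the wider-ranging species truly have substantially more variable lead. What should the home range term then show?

Let's put log home range on the horizontal axis and lead variability on the vertical. Our horizontal positions are borrowed from other populations, seasons and methods, so we should ask whether they are wrong enough to flatten the slope.

A borrowed value could easily be off threefold, or about 0.5 log10 units. But we run from tits using roughly a hectare to vultures covering hundreds or thousands of square kilometres, some five orders of magnitude. If we take a rough between-species standard deviation of 1.5, we have a true variance of 2.25 against an error variance of 0.25, and we keep about 90% of the slope. To halve it, we would need typical errors of around thirtyfold. Similar species may swap places, but tits will stay far from vultures.

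We might also wonder whether the species random effect absorbs the signal, since each species has only one range value. It takes up only the differences left after the trend is fitted, and rightly makes our precision depend on 28 species.

So, given a substantial true relationship, we should see a positive home range coefficient, slightly attenuated, with an interval that probably excludes zero. Wider-ranging birds would then need larger samples per site, with twice the coefficient of variation requiring about four times as many birds for the same relative precision.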